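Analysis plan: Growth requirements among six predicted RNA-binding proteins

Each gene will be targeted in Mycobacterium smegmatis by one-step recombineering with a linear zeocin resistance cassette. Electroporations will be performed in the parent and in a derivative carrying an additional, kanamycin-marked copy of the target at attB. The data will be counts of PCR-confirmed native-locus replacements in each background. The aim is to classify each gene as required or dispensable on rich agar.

Genes deleted only in the derivative will remain unclassified, because viable mutants can fail to be recovered after recombineering. Each such deletion strain will receive, separately, equal amounts of empty and gene-carrying hygromycin attB vectors, with selection for hygromycin alone and extended incubation. The endpoint will be verified, kanamycin-sensitive exchanges per microgram, with gene absence confirmed by PCR and Southern blot. Similar rates will be scored as dispensable, and the nulls retained. Exchange with only the gene-carrying vector will be scored as required. Very rare nulls will be sequenced, and failure of both vectors will prompt regulated depletion.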